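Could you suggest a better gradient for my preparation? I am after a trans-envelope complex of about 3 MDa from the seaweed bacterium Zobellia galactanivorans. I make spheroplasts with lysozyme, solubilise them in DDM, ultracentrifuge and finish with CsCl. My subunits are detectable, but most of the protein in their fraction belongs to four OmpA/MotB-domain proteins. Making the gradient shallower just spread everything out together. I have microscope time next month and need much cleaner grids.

Move your lysozyme treatment to the pellet obtained after detergent lysis, and follow it with another ultracentrifugation. Your four contaminants share a wall-binding domain, so they are probably riding on scraps of peptidoglycan that escaped digestion during spheroplasting. Adjusting the gradient leaves those assemblies intact.

Extract washed cells in your buffer with 1% DDM, nuclease and protease inhibitors for 45 minutes on ice. Clear the lysate at 10,000 × g for 25 minutes, then collect the large particles at 140,000 × g for 40 minutes.

Now comes the important part. Disperse that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and inhibitors, with lysozyme at 0.5 mg/mL. Give it 15 minutes at 37 °C and spin it down as before. The contaminants should remain above, and only the pellet goes into your original gradient.

This advice rests on qualitative experience with a single species, so process half your cells the old way and identify the main bands from each. If warmth damages your complex, digest cooler for longer.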